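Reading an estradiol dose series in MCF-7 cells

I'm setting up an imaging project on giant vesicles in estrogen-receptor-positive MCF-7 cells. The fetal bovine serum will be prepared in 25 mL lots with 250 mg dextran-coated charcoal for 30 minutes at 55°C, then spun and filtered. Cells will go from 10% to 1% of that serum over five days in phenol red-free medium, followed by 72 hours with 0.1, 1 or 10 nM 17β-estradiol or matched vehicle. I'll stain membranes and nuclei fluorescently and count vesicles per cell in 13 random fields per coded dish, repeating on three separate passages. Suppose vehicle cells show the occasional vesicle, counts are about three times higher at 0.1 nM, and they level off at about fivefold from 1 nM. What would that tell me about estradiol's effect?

The obvious reading is that estradiol increases giant vesicle numbers per cell in a dose-dependent, saturable way, with a half-maximal effect at roughly 0.1 nM.

Estradiol also makes MCF-7 cells proliferate, so more cells could masquerade as more vesicle production, but counting per cell removes that effect. Charcoal stripping might leave a little estrogen behind, but at 1% serum without phenol red there will be very little, and it would raise the vehicle baseline and shrink the fold change. Serum withdrawal and staining can stress membranes, but every dish gets both, and neither on its own would give a graded response to hormone. Coded dishes, random fields and three passages guard against selective counting and a single odd culture.

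The straightforward reading holds. Under these conditions, estradiol raises vesicle abundance about threefold at 0.1 nM and to a maximum of about fivefold by 1 nM. That potency fits action through the estrogen receptor, and blocking the response with fulvestrant would be the natural test of that mechanism.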